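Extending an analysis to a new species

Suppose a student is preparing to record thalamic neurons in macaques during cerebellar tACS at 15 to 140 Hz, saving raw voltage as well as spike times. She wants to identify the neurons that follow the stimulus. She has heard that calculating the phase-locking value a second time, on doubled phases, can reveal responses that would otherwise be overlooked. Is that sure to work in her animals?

For recovering two sharp peaks half a cycle apart, yes. Phases of 30° and 210° cancel in an ordinary vector average, but doubling sends both to 60°. That arithmetic holds in any species. What remains open is whether macaque neurons fire this way, as thalamic neurons often do under cerebellar stimulation in anesthetized rats. Her own histograms will show her.

At each frequency, she should plot each neuron's N spike phases θ and obtain PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. The second supplements the first, which remains the better measure of a lone peak. A usable, strict criterion is that whichever is higher must exceed 4.2/√N. Neurons below it have no detected entrainment at that spike count.

When PLV1 passes and is higher, she should report it. When PLV2 passes and is higher, she should look through the raw voltage for phase-dependent waveform changes and leftover artifact, since false or missing spikes can create two peaks. After correcting and rescoring any affected recordings, she should report the clean PLV2-dominant responses as bimodal and use PLV2 for their strength.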